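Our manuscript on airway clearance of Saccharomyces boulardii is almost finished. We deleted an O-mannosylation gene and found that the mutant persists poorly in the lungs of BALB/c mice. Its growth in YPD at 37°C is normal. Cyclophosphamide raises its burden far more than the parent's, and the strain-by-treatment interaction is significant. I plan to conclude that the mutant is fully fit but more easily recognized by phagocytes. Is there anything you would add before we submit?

Your interaction shows that the drug favors the mutant, but a drop in body temperature could do that too. Cyclophosphamide can cool mice by roughly 1°C within a day. Untreated animals get close to 38°C every night, and some glycosylation mutants that look healthy at 37°C barely grow there.

I would begin with spot plates and liquid curves of the parent, deletion and complemented strains at 30°C and each degree from 36 to 39°C. Probe the actual medium temperature and do three independent runs. Express the mutant's growth rate as a fraction of the parent's.

Next, collect core temperatures from drug and vehicle animals before and during treatment, including the dark phase. If relative growth and viability are steady over that range, cooling is unlikely. If the fraction drops at vehicle temperatures, repeat the rescue with treated mice warmed to match controls. Compare the parent-minus-mutant gap in mean log10 burden. A reopened gap favors temperature, while a closed one favors immunity or some other drug effect.

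The evidence for cooling as a cause is still slim, and phagocytes may contribute. To implicate them, use a confirmed depletion that leaves temperature unchanged.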